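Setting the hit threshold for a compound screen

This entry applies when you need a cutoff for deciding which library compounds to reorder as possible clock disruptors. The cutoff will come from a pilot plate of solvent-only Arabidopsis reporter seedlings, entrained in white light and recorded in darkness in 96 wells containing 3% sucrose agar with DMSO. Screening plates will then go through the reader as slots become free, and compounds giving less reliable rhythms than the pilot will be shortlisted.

1. Sow separately for each slot, so that pilot and screening seedlings match in age.
2. Load six-day-old seedlings late in the day and record from that dusk. One to three extra light/dark cycles in the wells progressively weaken and delay rhythms, so queued plates make inactive compounds look disruptive.
3. Obtain relative amplitude error (higher is less reliable) by FFT-NLLS, scoring failed fits as 1. Omitting them overstates robustness.
4. Report the all-seedling mean, fitted-only mean and failure percentage, so that losses stay visible. Set the cutoff from the pilot's all-seedling scores.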